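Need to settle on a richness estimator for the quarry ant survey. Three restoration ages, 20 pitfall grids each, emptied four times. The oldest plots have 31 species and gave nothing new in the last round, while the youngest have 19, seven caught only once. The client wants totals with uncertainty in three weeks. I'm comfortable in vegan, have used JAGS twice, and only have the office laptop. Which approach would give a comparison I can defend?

I'd use incidence-based Chao2 for the totals and coverage-based rarefaction for the comparison, both in the iNEXT package. It runs in seconds on a laptop and is an easy step from vegan.

Pool the four collections into presence or absence per grid, giving 20 sampling units per age. Worker counts mislead because one trap beside a nest can catch hundreds. Check whether your seven species caught once are the only ones confined to a single grid, since Chao2 depends on the numbers found in exactly one and two grids.

Supply a list of three species-by-grid matrices with datatype = "incidence_raw", endpoint = 40 and nboot = 500. For each age, I'd report:

- Observed richness and sample coverage, which show how complete the survey was.
- Chao2 with its 95% interval, described as an estimated minimum total of ants catchable by pitfall.
- Richness at a common coverage from estimateD, which is your main comparison because equal effort has probably sampled the ages unequally well.

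Expect the oldest plots to stay near 31 if few species are confined to one grid. The youngest will be much less certain. For illustration, seven species in one grid and three in two would give about 27, with a long upper tail. If the intervals overlap substantially, say that the ranking is unresolved, rather than that richness is equal.

If only one or two species occur in exactly two grids, Chao2 becomes unstable, so show the first-order jackknife from vegan's specpool as a check. A community occupancy model would be worthwhile if the client needed species responses or detection covariates, but I wouldn't take it on for three totals in three weeks.

In the report, note that pitfalls catch ants more readily on bare ground, and that if each age occupies one part of the quarry, age and location are confounded. A quick Jaccard ordination is also worth adding, since composition often shows recovery more clearly than richness.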